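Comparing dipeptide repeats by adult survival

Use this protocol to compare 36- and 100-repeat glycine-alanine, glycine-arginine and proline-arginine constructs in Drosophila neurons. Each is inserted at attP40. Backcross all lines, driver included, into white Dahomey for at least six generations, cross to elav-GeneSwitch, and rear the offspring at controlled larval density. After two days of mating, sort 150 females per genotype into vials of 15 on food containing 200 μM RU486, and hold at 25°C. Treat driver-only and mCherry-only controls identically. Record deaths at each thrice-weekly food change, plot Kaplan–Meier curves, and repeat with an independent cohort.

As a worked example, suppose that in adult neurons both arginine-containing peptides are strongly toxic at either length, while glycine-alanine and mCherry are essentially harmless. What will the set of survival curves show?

The curves should separate into two groups, with the four glycine-arginine and proline-arginine lines dying early and both glycine-alanine lines surviving alongside the driver-only and mCherry controls.

GeneSwitch can drive some expression without RU486, and fly lifespan is sensitive to genetic background, so consider whether either could distort this pattern. Background would have to shorten life drastically in just the four arginine lines, or lengthen it enough to mask strong toxicity. Six backcrosses replace roughly 98% of the unlinked original genome, and all constructs share an insertion site and driver, so any remaining differences should be small beside the expected effect. Leaky expression is generally much weaker than induced expression and produces the same peptide. It might bring deaths slightly forward in the toxic lines, but it would not make a harmless construct lethal or reverse the grouping. Every genotype also receives the same RU486 food.

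The expected split therefore holds. Survival of the glycine-arginine and proline-arginine flies will fall early and steeply at both 36 and 100 repeats, giving much shorter median lifespans, although the premise does not fix the order among those four. Both glycine-alanine curves will stay high for weeks and then decline with normal ageing, close to the two controls. With 150 females per genotype, the separation should be obvious by eye, clear on a log-rank test and repeated in the independent cohort.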